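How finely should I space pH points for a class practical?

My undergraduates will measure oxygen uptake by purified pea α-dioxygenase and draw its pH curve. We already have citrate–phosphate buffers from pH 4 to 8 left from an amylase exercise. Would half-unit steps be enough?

Replace the buffers first: use 0.1 M acetate for pH 4–6, Tris–HCl for 7–9 and glycine–NaOH for 9–10. Whole-unit steps will do initially.

Phosphate can cost α-dioxygenases much of their activity, and unevenly across your series, so students could draw a convincing but false peak. PIPES, HEPES and MOPS may inhibit too.

Have them plot each buffer separately and run both Tris and glycine at pH 9, where any gap reveals a buffer effect. Only a few homologues have been checked, so also compare your leftover buffer with Tris at pH 7.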